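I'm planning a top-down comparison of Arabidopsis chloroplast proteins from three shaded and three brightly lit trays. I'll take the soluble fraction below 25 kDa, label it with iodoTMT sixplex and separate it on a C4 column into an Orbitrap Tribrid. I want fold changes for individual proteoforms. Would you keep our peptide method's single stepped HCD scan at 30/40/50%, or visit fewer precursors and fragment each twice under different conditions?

Your first option carries a compromise over from small molecules to much larger ones. A shared setting works while the ranges that suit two readouts overlap. Change the analyte and those ranges can move apart, so that one readout fades while the other carries on.

With peptides, one stepped scan supplies both sequence and reporters. With whole proteins, reporter release demands considerably more energy than useful backbone cleavage. You could thus identify a light-responsive proteoform confidently and never obtain its fold change.

I would fragment twice, beginning with CID at 25% normalized energy for the identification and HCD at 80% for the reporters. For bacterial proteoforms, the stepped scan gives a full reporter set for roughly a quarter of cysteine-containing identifications, although the available ratios look accurate. The pair of scans brings that to about 60% and approximately doubles the number quantified, at the price of nearly a third of the identifications.

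Those figures rest on one instrument and mostly bacterial material, so treat them as provisional for chloroplasts. Inject a little of your pool under each method and tally the cysteine-containing proteoforms that have all six reporters. The paired scans should win, and that tally should decide, even if the other method produces the longer identification list.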